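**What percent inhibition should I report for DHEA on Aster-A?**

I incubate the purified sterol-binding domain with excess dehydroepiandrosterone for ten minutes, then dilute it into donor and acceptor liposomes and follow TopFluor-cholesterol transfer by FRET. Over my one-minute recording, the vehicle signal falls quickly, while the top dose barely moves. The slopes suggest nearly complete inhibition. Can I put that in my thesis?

**Best answer**

Record for at least ten minutes first. Steroid-preincubated Aster tends to pause, longer at higher doses, and then transfer rapidly, so your slope overstates sustained inhibition. The steroid probably moves into the membranes, freeing the protein.

Repeat at identical final concentrations, but incubate DHEA with the liposomes for two minutes and add protein last. The lag should nearly vanish. From those traces, report 1 − v(DHEA)/v(vehicle), where each v is the initial slope minus its protein-free control slope. Expect only partial inhibition overall with either order.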